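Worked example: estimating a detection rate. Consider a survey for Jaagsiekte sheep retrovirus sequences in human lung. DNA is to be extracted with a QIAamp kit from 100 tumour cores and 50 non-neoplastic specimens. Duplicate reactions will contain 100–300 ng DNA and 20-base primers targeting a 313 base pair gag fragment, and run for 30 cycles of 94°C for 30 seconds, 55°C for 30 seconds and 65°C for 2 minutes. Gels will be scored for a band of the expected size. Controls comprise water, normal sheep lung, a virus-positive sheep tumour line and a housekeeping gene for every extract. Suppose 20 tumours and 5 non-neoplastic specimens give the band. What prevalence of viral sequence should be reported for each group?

The arithmetic gives 20/100 and 5/50, but converting bands into viral prevalence depends on what can produce a band. An input of 100–300 ng represents roughly 15,000–45,000 human cells. A visible band of about 5 ng contains roughly 15 billion molecules of this length. Thirty cycles at 80–90% efficiency amplify about 50–200 million times, so detection needs roughly 100–300 starting copies. Two minutes is ample for extension even at 65°C, and reagents will not run out before a band appears. A clonal provirus would be detected easily, while rare infected cells could be missed.

The main competing template is human DNA. A chance perfect match to a 20-base primer is unlikely, with about a trillion possible sequences against six billion positions. However, human DNA contains many endogenous betaretroviral sequences, including HERV-K, related to this virus's gag. Tens of loci per cell would supply around a million potential templates per reaction. If the primers tolerate their mismatches at 55°C, even an effective initiation of one in several thousand could reach the threshold, because subsequent copies match perfectly. A homologous product could be about the expected size, and marginal amplification could appear in only some extracts as DNA amount and quality vary. Duplicates, water and housekeeping controls would not expose this.

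Contamination is also quantitatively plausible. Sheep carry dozens of closely related endogenous copies per cell, so DNA from roughly ten control cells could suffice if the primers recognise them. Normal sheep lung would then be positive too. Clean water reactions argue against general reagent contamination, but not transfer during extraction.

The reportable result is therefore a band detection rate of 20% in tumours and 10% in non-neoplastic specimens, a difference compatible with chance. Viral sequence prevalence cannot yet be assigned. The products need sequencing against human endogenous, sheep endogenous and exogenous viral sequences, with confirmation by an exogenous-specific LTR or env assay, extraction blanks and a sheep mitochondrial DNA test. The confirmed prevalence could be zero in both groups.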